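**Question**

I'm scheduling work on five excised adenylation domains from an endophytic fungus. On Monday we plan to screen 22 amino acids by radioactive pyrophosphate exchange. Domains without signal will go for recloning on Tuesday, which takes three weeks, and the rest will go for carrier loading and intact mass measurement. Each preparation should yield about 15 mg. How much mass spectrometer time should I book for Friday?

**Best answer**

That depends on Tuesday's sorting, which rejects proteins for lacking one particular consequence of activity. Working enzymes fail such tests when the consequence doesn't follow. A nuclease cutting near a dispensable chromosome end in fission yeast looks useless in a killing assay, because the cells rebuild the end and live.

Your required consequence is labelled ATP, made by adenylation running in reverse. Some functional domains give none, probably because they are effectively irreversible. You could underbook and spend three weeks replacing good protein.

Book for all five, and use Tuesday night to rescreen silent domains against the whole panel by hydroxylamine trapping, which needs only the forward step. Allow 16 hours at 30 °C with 10 µM enzyme and 150 mM hydroxylamine, and read the iron complex at 540 nm on Wednesday. Consider recloning only if both assays fail. Also reserve runs with about two equivalents of amino acid and ATP per protein, because excess substrate can attach several residues and obscure the single addition you expect.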